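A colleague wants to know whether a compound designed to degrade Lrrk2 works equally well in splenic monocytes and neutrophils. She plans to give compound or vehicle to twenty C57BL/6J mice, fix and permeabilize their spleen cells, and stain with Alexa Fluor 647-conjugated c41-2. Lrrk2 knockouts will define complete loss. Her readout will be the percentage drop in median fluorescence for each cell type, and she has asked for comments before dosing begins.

The fluorescence of a stained cell is the sum of background and antibody bound to its target. Although c41-2 recognizes mouse Lrrk2, wild-type spleen cells contain too little for this stain to rise above background. Her vehicle group would already resemble the knockouts, leaving no signal for the compound to reduce.

She can gain that signal with WT-Lrrk2 BAC mice (JAX 012466), which overexpress the unmutated mouse protein. Knockouts belong in every run. For each population, she should subtract the knockout median from each BAC mouse's median, and only then compare compound with vehicle. The result will describe loss of overexpressed Lrrk2.

Before dosing, she should titrate the antibody on spleen cells from two or three wild types and knockouts in one run, gating on live CD45-positive, CD11b-positive cells. BAC cells alongside will show whether the stain works. For degradation of native protein, the first thing to try is an N241/34 immunoblot of sorted cells.

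Since her question is which cell types the compound acts in, I recommend running the pilot and budgeting for a BAC cohort.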